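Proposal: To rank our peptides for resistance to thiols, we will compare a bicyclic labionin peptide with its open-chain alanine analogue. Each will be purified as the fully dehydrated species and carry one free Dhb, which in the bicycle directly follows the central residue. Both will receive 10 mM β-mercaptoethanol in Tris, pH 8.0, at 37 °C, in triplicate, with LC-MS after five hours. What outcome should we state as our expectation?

Review: Many readers will worry that an unreactive analogue might simply contain unconverted threonine, but purifying the dehydrated species answers that.

The harder matter is that you are predicting chemical stability from a rigid framework. It is natural to equate rigidity with protection. A framework that hinders approach can nevertheless make a bond easier to attack, probably by holding its atoms nearer to where they will end up, and a drawing won't tell you which influence wins.

In your bicycle, the quaternary carbon suggests shelter while the ring constrains Dhb. A forecast based on shelter would probably reverse the ranking and could underestimate conversion more than tenfold. A large adduct peak would then tempt you to blame leftover dehydroalanine and remake a sound peptide.

Please predict that the bicycle will be the less resistant of the two. Labionin formation can strongly activate the adjacent Dhb, so expect over 70% to gain 78.01 Da in five hours, with no detectable reaction in the open chain. Present this as a provisional estimate from one scaffold, and don't extend it to other positions or ring types.

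Use about 10 µM peptide, and add a one-hour sample to see whether a single adduct accumulates steadily. Verify the bicycle beforehand by its lack of iodoacetamide labeling, its suppressed ring fragmentation and the presence of labionin in a derivatized hydrolysate, so that heavy labeling can't be mistaken for failed cyclization.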